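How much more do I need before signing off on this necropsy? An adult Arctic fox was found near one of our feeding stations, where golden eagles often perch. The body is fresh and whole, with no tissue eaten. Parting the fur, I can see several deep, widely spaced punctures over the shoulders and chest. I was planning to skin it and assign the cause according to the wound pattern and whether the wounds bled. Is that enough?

Your plan is sound. Relying on wounds that bled becomes a problem when eagles or corvids have stripped a carcass and eaten the injured tissue. Eagle kills then go unrecognized, and feathers left in the mouth from a defensive bite may be the best remaining evidence. Nothing has been eaten from your fox, so its wounds are all there to be read. Go ahead with a standard necropsy.

1. Weigh the animal and photograph it from both sides. Do your normal external examination, and photograph each puncture with a scale.

2. Swab the wound margins before cutting, in case you want predator DNA later.

3. Skin the body, including the head and neck. Match each hole on the underside of the skin to the tissue beneath it.

4. Look for hemorrhage around each puncture. Blood that has spread into the surrounding tissue indicates injury during life, whereas holes made after death show little or none.

5. Read the pattern. Talons tend to leave deep, separated punctures. A mammal's bite tends to leave paired canine marks with crushing.

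6. Open the chest and abdomen, follow the wound tracks, and record organ damage and pooled blood. Inspect the skull too, though an eagle can kill without damaging it.

7. Note fat reserves and any disease as possible contributing factors. Good condition argues against starvation but does not itself establish predation.

8. Compare your findings with tracks, signs of a struggle and any station camera images.

If you find talon wounds with hemorrhage, sign it off as eagle predation. You need no feather evidence to support that. If the wounds prove to be bites that bled, record a mammal attack, and if there is no bleeding around or beneath them, continue the workup for another cause of death.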